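Seeing macrophages adrift in the cavities of a sectioned embryonic mouse brain, I would have said that they float there in life. In fact, most cling to the wall. With no tissue around them, they come away during preparation, possibly in rinses or transfers, and the surface count falls.

My other reading concerned cultured intestinal glands. In magnesium-free buffer they can detach, probably because their adhesion proteins require the ion, and losing them can inflate the apparent percentage of hormone secreted. Both measurements assume that something lightly held has stayed put through a change of liquid.

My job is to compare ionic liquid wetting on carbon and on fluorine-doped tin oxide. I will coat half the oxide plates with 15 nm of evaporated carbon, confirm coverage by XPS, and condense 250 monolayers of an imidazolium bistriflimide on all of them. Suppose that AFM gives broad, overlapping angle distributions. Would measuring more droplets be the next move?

I would be making that same assumption. My carbon is the exposed cell layer, and the condensate is the new bath. If it uncovers oxide, my two groups will partly be the same surface, and more droplets would only strengthen a false finding of no difference.

On ITO, ionic liquids break open 20 nm of evaporated carbon by about 200 monolayers, or 100 for a short-chain triflate, despite full initial XPS coverage. For my oxide this is only a suspicion. I cannot protect the surface with gel, as one does brain slices, since wetting needs it exposed. So I will first look between droplets by SEM for oxide grains, then run 25 to 200 monolayers and compare surfaces at a common dose that the carbon survives.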